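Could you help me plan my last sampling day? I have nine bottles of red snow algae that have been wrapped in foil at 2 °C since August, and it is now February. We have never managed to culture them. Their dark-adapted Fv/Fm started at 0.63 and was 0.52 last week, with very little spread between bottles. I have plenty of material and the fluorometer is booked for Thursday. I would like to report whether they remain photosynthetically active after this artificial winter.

Most people would match 0.52 against field values and declare the algae active. However, that ratio can outlast measurable electron transport, however well the bottles agree.

On Thursday, follow each dark-adapted reading with a rapid light curve of nine 20-second steps reaching saturating light. At each irradiance E, calculate yield Y = (Fm′ − F)/Fm′ and relative transport as 0.5 × Y × E. Claim activity only where transport is measurable. If none appears, check a filtered blank and active algae, then report it as undetectable, which does not prove death.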